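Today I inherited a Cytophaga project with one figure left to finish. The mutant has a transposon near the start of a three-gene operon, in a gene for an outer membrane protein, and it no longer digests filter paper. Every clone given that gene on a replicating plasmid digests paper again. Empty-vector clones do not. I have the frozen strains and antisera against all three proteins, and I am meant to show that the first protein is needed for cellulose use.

What else could have changed in these clones? If the transposon shuts off genes two and three, I need to know whether they stayed off. The cloned gene matches the chromosome, so a crossover past the transposon could put the plasmid promoter in front of both. Empty vector cannot do that, and uniform rescue is no reassurance, because every clone might have regained them. That mechanism is only thinly supported, so I should look directly.

First I will repeat the paper assay and blot those same cultures for proteins two and three, running wild type, mutant, empty vector and rescued clones together. From the rescued cultures I will also take DNA. Primers beyond the cloned region will test for repair, and a vector primer paired with a chromosomal one will test for integration.

Digestion without the downstream bands would let me say that gene one suffices for rescue. If the bands return, gene one remains only a candidate. I would then build an unmarked in-frame deletion, complement it at a distant site with minimal overlap, and blot again.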